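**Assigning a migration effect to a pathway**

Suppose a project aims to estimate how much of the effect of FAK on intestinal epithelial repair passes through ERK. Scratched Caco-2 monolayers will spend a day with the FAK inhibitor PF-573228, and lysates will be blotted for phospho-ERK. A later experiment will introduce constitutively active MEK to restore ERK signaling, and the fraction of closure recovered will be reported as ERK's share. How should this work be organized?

First establish that there is a loss of ERK signaling to restore. A FAK inhibitor can raise phospho-ERK. In subconfluent Caco-2 cells in serum, 10 µM PF-573228 raises it within an hour and roughly doubles it by 24 hours, when FAK phosphorylation at Y397 (pY397) is down. Slower closure therefore does not demonstrate ERK suppression. Results differ between labs, with decreases or no change in some systems, so check the direction in your wounded monolayers.

1. Prepare cultures with the density, wounding, serum and dose of the migration assay.
2. Harvest drug and vehicle wells together at about one hour and at the endpoint.
3. Calculate pY397/total FAK and phospho-ERK/total ERK, and divide each by its time-matched vehicle value.
4. Confirm inhibition from pY397, and then read the ERK response.

If phospho-ERK rises or holds steady, faster closure with active MEK cannot be described as replacing a demonstrated loss, and the recovered fraction would not give ERK's share. Proceed with the rescue as designed only if both pY397 and phospho-ERK fall.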